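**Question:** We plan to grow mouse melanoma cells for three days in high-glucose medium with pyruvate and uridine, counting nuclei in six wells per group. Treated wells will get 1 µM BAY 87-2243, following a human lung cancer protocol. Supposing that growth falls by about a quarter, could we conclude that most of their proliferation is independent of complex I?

**Best answer:** Your inference rests on a setting chosen in different biological material. Such settings assume that the newcomer responds as strongly as the original did. A warming chamber that gives one mouse strain a controlled fever, for instance, overheats another, possibly because those mice are more active.

Your error would probably run the other way. At the human dose, mouse melanoma cells can keep most of their respiration and still grow about a quarter more slowly. You could be crediting independence to cells whose complex I is largely working.

This inhibitor's dose doesn't carry reliably between models, and yours may need twenty times more. Run a respiration series reaching 20 µM or beyond. Subtract the rotenone/antimycin background, then divide the treated FCCP-uncoupled rate by the vehicle rate. Use the lowest concentration that brings this near zero. Include isogenic NDUFS3 knockouts in your growth assay, since slowing in cells that lack complex I would reveal off-target action.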